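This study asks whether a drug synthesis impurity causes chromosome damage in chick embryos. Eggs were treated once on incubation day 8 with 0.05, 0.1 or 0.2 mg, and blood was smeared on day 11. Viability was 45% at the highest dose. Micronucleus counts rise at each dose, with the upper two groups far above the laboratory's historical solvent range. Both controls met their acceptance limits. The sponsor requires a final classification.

The day-8 data will be analysed as final. A day-9 retest is needed when strong toxicity below 1 mg/egg comes without increased micronuclei, because an effective dose may have been out of reach. Here micronuclei already increase at survivable doses.

Each count x will be transformed to √x + √(x+1) and averaged by group. Given the dose-dependent rise beyond the historical range, the impurity will be classified positive if a mean exceeds the historical solvent mean plus four standard deviations, or the one-sided umbrella Williams test gives P < 0.05.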